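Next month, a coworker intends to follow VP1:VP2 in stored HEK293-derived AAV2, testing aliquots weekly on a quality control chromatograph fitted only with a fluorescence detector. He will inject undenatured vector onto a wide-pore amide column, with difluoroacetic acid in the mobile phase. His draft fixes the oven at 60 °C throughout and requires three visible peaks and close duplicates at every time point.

Both requirements can be met while the ratio reads about half what it should. On a column that hot, VP1 spills into VP2's integration window, which can even make the wrong protein look more plentiful. Keeping the temperature constant from week to week leaves that overlap in place. Cooling to 25 °C pulls the peaks almost completely apart, and if pressed I'd guess at either altered folding or a stronger pull from the column's water layer. He should rewrite the draft for 25 °C and divide the separated VP1 and VP2 areas from the first time point onward.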